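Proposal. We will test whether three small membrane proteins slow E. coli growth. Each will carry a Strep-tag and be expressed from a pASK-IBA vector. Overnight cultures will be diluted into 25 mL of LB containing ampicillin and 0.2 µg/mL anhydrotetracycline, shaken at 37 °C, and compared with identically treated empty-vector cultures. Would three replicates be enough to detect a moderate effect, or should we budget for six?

Review. The number depends on the gap you expect, and yours is measured from a baseline that has itself been treated. When a control moves the readout in the same direction as the test, the gap narrows, and replication cannot widen it again. Nematode researchers meet this with L-glucose, an unmetabolised control sugar that can reproduce a response to ordinary glucose and so make that response look small.

Your equivalent is the induced empty vector. If it already grows poorly, an inhibitory protein may add little, and six replicates could miss it as three would.

Anhydrotetracycline present from inoculation can indeed slow E. coli carrying the empty vector, for unknown reasons, although it spares plasmid-free cells. Limited evidence shows that inducing at OD600 0.5 avoids this while still revealing inhibition. Please start three independent cultures per plasmid at 0.05 without inducer. Split each at 0.5, giving half 0.2 µg/mL inducer and half solvent. Confirm that the two empty-vector curves overlap, then compare the doublings lost over two hours between each construct and the empty vector. Use the scatter from that run to decide whether you need six.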